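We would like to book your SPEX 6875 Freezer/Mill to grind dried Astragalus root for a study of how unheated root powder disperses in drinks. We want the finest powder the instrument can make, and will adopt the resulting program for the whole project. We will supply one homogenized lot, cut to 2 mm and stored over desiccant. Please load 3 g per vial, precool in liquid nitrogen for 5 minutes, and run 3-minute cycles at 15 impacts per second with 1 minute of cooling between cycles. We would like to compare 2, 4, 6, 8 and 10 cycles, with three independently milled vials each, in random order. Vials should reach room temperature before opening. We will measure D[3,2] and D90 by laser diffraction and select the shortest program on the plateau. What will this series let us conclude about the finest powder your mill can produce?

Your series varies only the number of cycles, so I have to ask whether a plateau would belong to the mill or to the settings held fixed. The setting I would question first is the rate. Fifteen per second is the maximum, but fineness depends on how hard each blow lands as well as how many there are. A magnetic field drives the impactor, which needs time to accelerate and travel through the powder. Reversing that field too soon could shorten the stroke. Particles that survive those weaker blows might survive any number of them, giving a very reproducible plateau well above the size that a slower rate could reach.

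That is only a risk, but it means your series could identify the shortest adequate program at 15 per second without establishing the finest powder available. Since the whole project will inherit the choice, I would book a rate comparison first, with randomized triplicate vials at 8, 10, 12 and 15 per second. Give each four 3-minute cycles, keeping your load and cooling unchanged, and compare both D[3,2] and D90. We should then vary the cycle number at whichever rate gives the finest powder and take the shortest program that levels off.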